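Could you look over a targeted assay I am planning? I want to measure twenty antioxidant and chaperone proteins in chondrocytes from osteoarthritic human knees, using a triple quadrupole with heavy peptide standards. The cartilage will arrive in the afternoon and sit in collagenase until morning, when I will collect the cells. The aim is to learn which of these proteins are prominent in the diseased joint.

Most people would lyse the fresh cells and trust the standards, but standards cannot correct changes made before lysis. Living chondrocytes alter their protein expression overnight in collagenase, finishing with about a hundred times more of the stress protein HMOX1 than cells fixed beforehand.

Your assay needs no live cells, so give the cartilage fragments 2 hours in 0.1% paraformaldehyde at 4°C, wash in PBS, and then digest. The cells will still come free. Lyse them in 5% SDS, read your panel as an approximation of the joint, and verify the leading proteins in undigested cartilage.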